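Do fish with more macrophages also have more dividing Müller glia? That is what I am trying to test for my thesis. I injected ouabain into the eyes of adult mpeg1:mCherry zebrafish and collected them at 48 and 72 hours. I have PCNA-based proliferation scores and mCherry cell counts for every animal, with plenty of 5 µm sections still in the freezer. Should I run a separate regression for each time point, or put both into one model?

One model with time point as a factor is reasonable, but replace your predictor first. Although mpeg1:mCherry labels essentially all leukocytes in undamaged retina, many macrophage-like cells are negative at your collection times. Your counts mix cell abundance with reporter expression, and any variation in the missed share could create or conceal an association.

Use the frozen sections as follows.

1. Choose three or four non-adjacent sections per fish and save their neighbours.
2. Block for 30 minutes in 20% goat serum. Incubate overnight with titrated rabbit anti-zebrafish L-plastin, apply a green or far-red secondary for one hour, and add DAPI.
3. Trace the inner retina between the bases of the outer nuclear and ganglion cell layers. Where the ganglion cell layer is gone, follow the edge of dense DAPI staining.
4. Score each intact nucleus enclosed by L-plastin, **whether or not the cell is red**. Skip engulfed pyknotic nuclei. Demanding both markers would bring the undercount straight back.
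5. Compute 100 × count / length in µm, measuring along the base of the outer nuclear layer. Avoid area, which changes with swelling and thinning.
6. At both times, stain neighbouring sections for Mpx and with H&E, since L-plastin marks other leukocytes too. You should see very few neutrophils, which have banded or segmented nuclei, and mostly irregular cells containing vacuoles and debris. Otherwise, subtract the neutrophil density or call your predictor total leukocytes.
7. Regress proliferation on the new density plus time point, using one averaged value per fish.

The evidence for this shortfall comes from one lesion model and does not establish its size. Measure yours at each time as 1 − (double-positive cells / L-plastin-positive cells). Do not assume that an anti-mCherry antibody would rescue the missing cells, as that is untested. Finally, describe your predictor as approximate microglia plus macrophages, because reporter status cannot separate residents from recruits.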